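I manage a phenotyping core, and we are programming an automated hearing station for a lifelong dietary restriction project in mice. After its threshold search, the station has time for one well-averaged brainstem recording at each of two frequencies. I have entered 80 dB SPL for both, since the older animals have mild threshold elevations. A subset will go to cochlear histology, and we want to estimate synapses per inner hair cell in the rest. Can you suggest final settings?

Change that entry to 60 dB SPL. A loud tone is meant to sidestep outer hair cell dysfunction, yet wave 1 at 60 tracks broad, age-related synapse loss more accurately, about as well as the best envelope following response.

Try your oldest animals first, and increase averaging before turning up the sound if their peaks are unclear. Regress the subset's counts on wave 1 amplitude at the corresponding frequency, and apply that line to the others. Your station is untested, so give a pilot batch both levels and compare errors on held-out mice.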